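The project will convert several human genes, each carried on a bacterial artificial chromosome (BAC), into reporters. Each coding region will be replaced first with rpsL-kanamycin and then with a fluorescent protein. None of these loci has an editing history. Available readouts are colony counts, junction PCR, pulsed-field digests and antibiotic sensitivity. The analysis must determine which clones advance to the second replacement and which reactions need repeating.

The usual analysis assumes one cassette direction and treats failure as low recombineering efficiency. This overlooks that orientation can determine whether an intermediate propagates, even when the cassette has its own promoter and will be removed. At human transthyretin, the gene's direction has failed and the opposite works. Because that evidence is limited to one locus, both will be built here.

1. Results will be recorded separately for each locus and orientation, without assuming an expected success rate.
2. Colonies will be screened in 96-well plates across both junctions, with primers paired for each orientation. Positives will undergo pulsed-field digest analysis.
3. Verified DNA will be electroporated into a fresh streptomycin-resistant host, selecting for backbone and cassette, to separate it from unmodified BAC.
4. A clone will advance only if its digest and streptomycin sensitivity persist after regrowth.
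5. If one orientation fails despite working controls, the other will be pursued before any repeat.

All final reporters will follow the gene's direction and be retransformed, digested and sequenced.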